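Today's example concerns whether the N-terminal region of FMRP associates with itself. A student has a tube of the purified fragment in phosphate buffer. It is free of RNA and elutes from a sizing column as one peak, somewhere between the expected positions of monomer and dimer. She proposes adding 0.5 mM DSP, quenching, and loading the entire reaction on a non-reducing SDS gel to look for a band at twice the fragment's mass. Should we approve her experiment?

We should. Some of you will hesitate because of the protein's name, so let us recall when that hesitation is justified. Inside cells, this fragment associates with large assemblies of RNA and protein. Conventional DSP doses probably tie those assemblies into networks, and after mild lysis the centrifuge removes most of the bait. For that experiment you would begin around 10 µM.

Now consider what is in her tube. She has one purified protein, no larger than a dimer, with no RNA or ribosomes to be tied to. She also loads everything, so no fraction gets thrown away. Cutting her dose fiftyfold could simply leave too little linked dimer to see.

She should therefore use her 0.5 mM, incubate for half an hour at room temperature, and stop the reaction with 20 mM Tris for 15 minutes. Beside it she runs the customary controls, which are untreated protein and a crosslinked aliquot reduced with DTT. Because DTT cleaves DSP, a dimer band held together by the reagent should collapse back to monomer.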